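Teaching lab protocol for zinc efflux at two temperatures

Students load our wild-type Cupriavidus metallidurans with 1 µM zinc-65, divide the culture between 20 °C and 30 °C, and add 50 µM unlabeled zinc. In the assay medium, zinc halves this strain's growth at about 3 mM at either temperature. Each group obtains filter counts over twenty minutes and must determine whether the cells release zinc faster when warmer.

The natural first move is to use the same chase in both flasks, fit a decay to each curve and compare the constants. That is the right approach here.

A chase distorts such comparisons when it approaches the concentration that inhibits the strain, as easily happens with exporter mutants. Cells can then accumulate so much metal that inhibition or internal dilution slows the loss of label. Our 50 µM is about a sixtieth of the half-inhibitory concentration at both temperatures, and the strain has its exporters. No dose series or extra metal analysis is needed for this exercise.

1. Let both portions reach their assigned temperatures, then sample each just before the chase. This gives a measured starting load against which to check the fit.

2. Add the unlabeled zinc, keeping an unchased portion at each temperature. These controls show how the label changes without the addition.

3. Filter equal volumes at 1, 2, 5, 10 and 20 minutes and wash them identically. Early samples define the initial slope, and consistent washing keeps carryover comparable.

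4. Subtract a cell-free filter blank and divide by cell density, so that neither filter binding nor unequal cell numbers affect the comparison.

5. Fit C(t) = C0 × exp(−kt) and calculate the initial rate as k × C0. Check C0 against the starting sample, because a fitted value above the real load makes the rate too high.

6. Compare k and the fraction of label remaining between temperatures, using independent cultures as replicates. Neither quantity scales with the amount of label initially loaded.

7. Report the values as net efflux, since a fiftyfold excess of unlabeled zinc need not stop all tracer uptake. A reproducibly larger k at 30 °C means that the warmer cells lose their label faster, and it can be reported as such.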